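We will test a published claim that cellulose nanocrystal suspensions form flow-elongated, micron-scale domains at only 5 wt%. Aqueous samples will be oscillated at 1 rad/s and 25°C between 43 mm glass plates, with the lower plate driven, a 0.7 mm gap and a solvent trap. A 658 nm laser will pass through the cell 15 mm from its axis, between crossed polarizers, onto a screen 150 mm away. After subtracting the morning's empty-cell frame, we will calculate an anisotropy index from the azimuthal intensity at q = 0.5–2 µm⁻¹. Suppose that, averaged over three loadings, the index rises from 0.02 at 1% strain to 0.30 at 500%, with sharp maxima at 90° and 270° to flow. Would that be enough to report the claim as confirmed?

Domains elongated along the flow would scatter at 90° and 270°, and your q range corresponds to spacings of about 3 to 13 µm, so the pattern fits. What matters is whether anything else between laser and screen could produce it.

In the suspension, individual nanocrystals, typically 100 to 200 nm long, are too small to give sharp lobes at these q values. Small bubbles should stay nearly round at a peak shear rate of 5 s⁻¹, and the solvent trap makes drying an unlikely explanation.

The light also crosses two glass plates, where any circular polishing or wiping marks run along the flow and scatter perpendicular to it. That light largely keeps its polarization, so the analyzer would hide it in your empty-cell frame. But nanocrystals can align under shear and become birefringent without forming domains. Unless their axis coincides with a polarizer axis, they then let some of that hidden scatter through, increasingly so with strain. The lower plate also moves about 3.5 mm each way at 500%, taking that as the strain at the beam, so you illuminate glass that the morning frame never sampled.

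Subtraction would remove neither contribution, and three loadings on the same plates could reproduce both. I cannot say that your plates scatter enough to matter, but this route could mimic both the direction and the strain dependence, so I am fairly confident the index alone is insufficient.

Hold off on calling it confirmed. Run the same strain sweep with water in the cell and a clean retarder between the polarizers, set to match the sheared sample's direct-beam transmission, and compare absolute intensities at the same exposure. If that blank's lobes are absent or far weaker than the sample's, report the claim as confirmed under your conditions.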